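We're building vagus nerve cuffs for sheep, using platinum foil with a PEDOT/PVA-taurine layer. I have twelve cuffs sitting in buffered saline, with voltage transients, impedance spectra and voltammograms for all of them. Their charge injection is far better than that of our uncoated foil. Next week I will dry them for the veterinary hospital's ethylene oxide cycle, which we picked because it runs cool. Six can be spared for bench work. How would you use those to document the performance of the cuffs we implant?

Use them to learn how much injection capacity survives processing. Even with a cool cycle, expect a lower limit, although it should remain well above bare platinum's. Voltammograms may initially miss the change, so you need fresh transients.

Send three spares through drying, sterilisation and aeration with the surgical cuffs. Only dry the other three. Rehydrate all six completely, then test with your original saline, phase width and charge-balanced biphasic waveform.

On each trace, take the voltage at the close of the cathodic phase and remove the instantaneous access step. Turn up the current until what remains is −0.6 V against Ag/AgCl. That current times the phase width, over the contact's geometric area, is your limit.

Average each cuff's contacts and divide by its earlier average. Document the sterilised cuffs' values as your baseline. The dried group helps separate drying from gas exposure, which the slim evidence available has not done. Once a cuff is on the nerve, check polarisation again at your working pulse width, because saline cannot establish tissue limits.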